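Seeing cells attach poorly to peptide-loaded polyvinyl alcohol fibers, a hasty reader would declare the peptide useless. In fact, it leaches out when the cured fibers are washed in water, though they look unchanged. An initial soak in strong alkali keeps it there, and nobody knows why.

A small RNA can likewise seem unconnected with ribosomes because it slips off while cells are broken and their contents spun apart. Sufficient formaldehyde beforehand preserves the association. Both passengers are lost unless secured before processing.

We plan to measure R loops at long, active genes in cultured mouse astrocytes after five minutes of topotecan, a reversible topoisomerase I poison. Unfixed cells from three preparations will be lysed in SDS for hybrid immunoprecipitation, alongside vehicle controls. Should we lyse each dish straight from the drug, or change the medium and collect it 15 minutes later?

Again, a reversible association must endure a treatment that can undo it, leaving its carrier apparently bare.

- **Carrier:** fiber, ribosome, genomic DNA.
- **Passenger:** peptide, small RNA, hybridised RNA.
- **Hazard:** washing, fractionation, SDS extraction.
- **Protection:** alkali, fixation, DNA resealing.

The last match cannot be deduced from the others. It comes from camptothecin-treated human cancer cells, where immediate SDS lysis turns trapped enzyme into permanent nicks and hides R loop gains, probably through unwinding. Topotecan traps the same enzyme, so suspect a falsely weak response in astrocytes too.

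Start with the second option, and test it. Rinse off the drug and allow 15 minutes in drug-free medium at 37°C for resealing, with immediately lysed dishes for comparison. If the suspicion holds, recovery should reveal larger gains. Measure protein-linked DNA at the same genes in parallel. If it remains elevated, try further intervals and adopt the shortest that brings it near baseline, since hybrids may also decay.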